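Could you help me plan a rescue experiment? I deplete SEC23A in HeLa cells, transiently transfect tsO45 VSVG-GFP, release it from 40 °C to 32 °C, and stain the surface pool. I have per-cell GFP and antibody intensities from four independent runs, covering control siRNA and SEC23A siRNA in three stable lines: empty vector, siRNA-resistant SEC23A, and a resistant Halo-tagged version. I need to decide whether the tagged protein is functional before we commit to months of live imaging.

Judge rescue in the cells carrying the most VSVG. Losing SEC23A may cost only about a tenth of transport at modest cargo loads but nearer a third at high loads, probably because SEC23B copes until demand rises. Most cells express modestly, so a pooled average leaves almost no defect to rescue, and a dead fusion could pass as functional.

1. Keep every healthy, GFP-positive cell, including the brightest and those with no surface stain. Check for detector saturation. If surface signal plateaus, titrate the antibody, but do not cap expression.
2. Subtract background from both channels and divide surface signal by total GFP for each cell.
3. Within each run, call the top fifth of the empty-vector, control-siRNA GFP distribution high, and split the rest into low and medium. Fix these boundaries first and apply them to all six conditions. Aim for at least 50 to 100 cells per class, condition and run.
4. For each line, class and run, calculate R = median knockdown transport / median control transport. Inhibition is 100 × (1 − R) percent. Report all classes, with high as the prespecified main comparison.
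5. Establish the defect in the empty-vector line by testing log R against zero across runs. Test load dependence using log R(high) − log R(low).
6. Compare high-class log R between lines, paired by run. A functional fusion should bring R back toward 1 about as well as untagged SEC23A does, with a confidence interval narrow enough to exclude failed rescue.

Plot transport against GFP, confirm that expression within each class is similar across conditions, and move the cutoff, since none is established. The expected sizes rest on little evidence, so let your empty-vector line show how much there is to rescue. If bright cells are scarce, image more before approving the construct.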